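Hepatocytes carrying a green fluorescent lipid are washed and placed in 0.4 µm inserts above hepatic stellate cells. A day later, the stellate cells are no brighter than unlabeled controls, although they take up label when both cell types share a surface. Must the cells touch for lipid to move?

Let S be the signal deliverable by small carriers, L that from large vesicles or droplets, and p the fraction of L crossing the membrane. Inserts report roughly S + pL. When S and p are small, they show almost nothing despite substantial L.

Recovering S + L requires removing the membrane. Alongside inserts, therefore, give stellate cells fresh, unfiltered 24-hour hepatocyte medium, cleared of cells at 300 × g for five minutes with floating lipid retained. Uptake beyond a final-wash control shows that contact is unnecessary. Large carriers remain an inference until isolated and imaged.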